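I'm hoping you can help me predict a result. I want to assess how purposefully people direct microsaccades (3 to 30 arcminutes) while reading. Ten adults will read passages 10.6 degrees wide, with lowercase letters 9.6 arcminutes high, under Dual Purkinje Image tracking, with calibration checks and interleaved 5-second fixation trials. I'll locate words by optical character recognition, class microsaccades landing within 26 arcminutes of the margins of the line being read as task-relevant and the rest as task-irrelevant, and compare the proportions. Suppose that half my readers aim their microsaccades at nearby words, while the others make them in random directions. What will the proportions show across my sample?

Start by comparing the size of your scoring zone with the movements it has to classify. A line of letters 9.6 arcminutes high, with 26 arcminutes allowed above and below, makes a band about 62 arcminutes tall, or more if its margins include ascenders and descenders. From the middle of the line, the eye must travel about 31 arcminutes vertically to leave it. Your largest microsaccade is 30 arcminutes, so even one aimed straight up or down would count as task-relevant. Horizontally, the line spans 636 arcminutes and has the same allowance at its ends, so there is little chance of leaving that way.

Gaze will not always start at the centre, and tracking offsets could push some landings outside. However, from 10 arcminutes off centre, a movement still needs an outward vertical component of more than about 21 arcminutes. Only large, steeply angled microsaccades achieve that, and they will be a small minority even when directions are random. Well-calibrated Dual Purkinje tracking should add errors of only a few arcminutes. The fixation trials give you a useful picture of baseline movements, but they do not make this rule more selective.

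I would expect nearly all microsaccades to score as task-relevant in all ten readers, roughly 95 to 100%, with little or no separation between the two halves. The pooled result will look like strong evidence of purposeful targeting even though half your readers are not aiming at all. The few irrelevant scores will largely reflect where gaze started.

To distinguish the groups, compare each reader with a chance baseline that keeps their actual starting points and amplitudes but randomises direction. Use a finer outcome, such as how much each movement brings gaze closer to a nearby word centre, defined in advance. Also shuffle the observed movements among starting points, which tests whether apparent targeting exceeds a simple horizontal bias. Your aiming readers should beat these baselines, while the random ones should match them.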